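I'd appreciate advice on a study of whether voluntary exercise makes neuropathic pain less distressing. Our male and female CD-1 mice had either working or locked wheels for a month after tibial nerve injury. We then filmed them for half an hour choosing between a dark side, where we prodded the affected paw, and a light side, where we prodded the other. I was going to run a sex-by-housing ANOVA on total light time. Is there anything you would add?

Your locked-wheel mice determine whether the experiment can answer the question, so analyze them first, one sex at a time. This task sometimes produces avoidance in males but none in females, even with nearly equal totals. Your ANOVA could then suggest a modest or male-specific exercise benefit when females simply weren't measurable. Support for this concern is sparse, so see whether it holds in your strain.

Rescore the films in five-minute segments and define shift as percent light time in the last segment minus that in the first. Plot every animal. Locked-wheel mice should spend most of the session in darkness yet drift toward the light, with most individuals rising and a confidence interval supporting a positive mean shift.

For each sex meeting that standard, report the difference between runner and control shifts with its confidence interval. A significant rise in controls alongside a nonsignificant one in runners is insufficient. If a sex misses the standard, publish its curves, describe the exercise effect as inconclusive, and don't pool.

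Also count crossings, since running may change general activity, and measure withdrawal thresholds, which can reveal relief that this task misses.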